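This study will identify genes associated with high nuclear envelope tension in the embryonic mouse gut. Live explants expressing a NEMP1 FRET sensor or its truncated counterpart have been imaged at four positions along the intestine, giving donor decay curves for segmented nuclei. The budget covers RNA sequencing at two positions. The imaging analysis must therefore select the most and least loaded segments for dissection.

Rank segments by the full-length sensor's lifetime, and release samples for sequencing only after verifying the references. Distance from the truncated control could misidentify the extremes. Although such controls normally read shorter than their sensors, limited evidence shows the opposite order for this kind of sensor in mouse embryos.

Autofluorescence could also reorder the segments. We will estimate the fast lifetime from a two-exponential Poisson fit of each whole field, including the instrument response, and hold both fixed when fitting individual envelopes. Only the slower lifetime will be retained. One automatic goodness-of-fit rule will exclude late background.

Selection requires that an added donor-only construct reads longest, that the truncation localises like the sensor and stays constant along the gut, and that Rho-kinase inhibition shortens sensor lifetime against vehicle. Stretch responses will be assessed by mean and variance.

We will report both construct means, calling the truncation a baseline only if it is shorter and the relaxed sensor approaches it. Reversed order alone will not disqualify the sensor. Embryos will be the replicates.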